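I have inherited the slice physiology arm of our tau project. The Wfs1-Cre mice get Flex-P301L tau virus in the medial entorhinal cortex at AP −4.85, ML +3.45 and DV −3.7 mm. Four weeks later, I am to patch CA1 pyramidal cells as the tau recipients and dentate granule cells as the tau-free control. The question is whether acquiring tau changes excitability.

The DV of −3.7 catches my eye. At that depth, tau tends to reach the dentate, with weaker CA1 labeling, even in Wfs1-Cre mice. My supposed controls could be the main recipients. CA1-selective spread calls for DV −3.3, so I will request that for future surgeries. Evidence for this shift is slim, so I will first trace axons from both depths with a Cre-dependent reporter. For mice already injected, I will have placement scored blind, keep dorsal and ventral cases apart, and stain both subfields before calling either tau-free.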